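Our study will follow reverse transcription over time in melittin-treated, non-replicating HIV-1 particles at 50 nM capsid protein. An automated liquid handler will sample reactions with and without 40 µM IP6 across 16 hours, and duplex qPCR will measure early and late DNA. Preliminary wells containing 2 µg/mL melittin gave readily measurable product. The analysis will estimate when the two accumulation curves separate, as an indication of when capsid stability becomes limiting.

Set melittin by a paired titration before collecting time courses, provisionally using 10 µg/mL. At 1, 2.5, 5, 10 and 20 µg/mL, calculate 16-hour late copies with IP6 divided by copies without it. Lock in a dose on the ratio's high plateau that preserves strong supplemented synthesis.

Measurable product does not validate the preliminary dose. Below roughly 2.5 µg/mL, synthesis can finish without IP6, possibly through protection by residual membrane, so the curves might barely separate. Evidence for this cutoff is sparse, and our titration will take precedence.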